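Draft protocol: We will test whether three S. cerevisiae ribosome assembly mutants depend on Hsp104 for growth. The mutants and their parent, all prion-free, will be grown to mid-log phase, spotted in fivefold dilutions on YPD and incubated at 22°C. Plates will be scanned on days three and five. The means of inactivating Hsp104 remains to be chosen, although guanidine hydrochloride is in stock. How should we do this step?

Comments: Most readers would worry that inactivating Hsp104 will change growth by curing a prion, but these strains have none to lose.

My concern is with judging a protein's importance by how much a drug takes away. If the drug also hinders something else that feeds the measurement, the target is blamed for both. Blockers of T-type calcium channels, for example, also lower a neuron's voltage spike, probably reducing entry through other channels and inflating the T-type estimate.

Here the measurement is growth, and general drug toxicity could pass for Hsp104 dependence. Guanidine at the standard 3 mM has little effect on wild type at 30°C, but can abolish colony formation around 22°C, with diluted spots particularly vulnerable. Sterol synthesis may be involved, though that is unproven. I suggest these additions:

1. Pilot 0, 0.5, 1, 2 and 3 mM on all four strains, using your planned dilutions at 22°C.
2. Select the highest dose at which the parent reliably forms isolated colonies, and verify that it cures a prion reporter there.
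3. Divide each strain's treated growth by its untreated growth, and compare with the parent's ratio at the same temperature.
4. Claim dependence only where deleting HSP104 reproduces the defect without guanidine.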